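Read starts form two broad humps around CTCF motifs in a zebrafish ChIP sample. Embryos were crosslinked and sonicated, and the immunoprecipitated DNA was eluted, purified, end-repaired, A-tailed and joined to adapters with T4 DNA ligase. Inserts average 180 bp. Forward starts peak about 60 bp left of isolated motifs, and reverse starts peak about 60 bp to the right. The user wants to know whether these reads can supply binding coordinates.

**Possible cause.** Broad profiles deserve concern when adapters were inserted by Tn5 on the beads. That treatment can favor long fragments and put both strands' 5′ ends on both sides of a site, making peak pairing unreliable.

**Diagnosis.** This library received its adapters by ligation, so its reads begin at the sonication breaks. Two broad lobes, forward on the left and reverse on the right, are the expected result. Their 120 bp separation fits within one insert length. There is no reason to remake the library.

**Action.** Continue with ordinary strand shifting. With d = 120 bp, move forward starts 60 bp right and reverse starts 60 bp left, smooth the combined signal, and take each summit. Look at the usual 200 bp and 2 kb plots so that the full lobes are visible.

Use the distances between summits and isolated motifs, together with replicate agreement, to choose a tolerance for motif assignment. Mark any candidates spaced more tightly than that as unresolved. Near-base positions would require a method such as ChIP-exo.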